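An exercise physiologist who gets the same muscle oxygen reading from shallower and deeper light paths would reasonably assume that surface fat isn't interfering. Both paths cross that fat, however, and it probably dampens both estimates of how far oxygenation falls during effort.

A microbiologist may likewise call a yeast unresponsive to a toxin because its lawn shows no clearing, no death staining and no loss of colonies. All three ask about inhibition or death, so cells that respond by elongating go unnoticed. Agreement is worth little when the tests have a blind spot in common.

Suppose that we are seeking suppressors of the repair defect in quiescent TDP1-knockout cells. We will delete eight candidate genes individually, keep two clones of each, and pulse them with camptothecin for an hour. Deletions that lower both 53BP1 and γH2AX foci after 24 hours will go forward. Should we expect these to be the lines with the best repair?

Requiring both markers seems stringent, but both pass through one signaling pathway, as both light paths pass through fat. A deletion that quiets signaling could therefore outrank one that restores repair. Among TDP1 variants, foci can clear despite persistent breaks and reverse a ranking, though the reason is unsettled. For these deletions, false rescue is a suspicion that needs testing.

Waiting longer helps reveal the yeast response, but here a different measurement is needed. Run neutral comets on every clone, especially the apparent suppressors, beside parental knockout and wild-type cells. Match the dose to the foci assay, and measure treated minus vehicle tail moment at washout and 24 hours in three independent experiments. Rank by the 24-hour value, and credit better repair only where the fraction remaining also falls below the parent's.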